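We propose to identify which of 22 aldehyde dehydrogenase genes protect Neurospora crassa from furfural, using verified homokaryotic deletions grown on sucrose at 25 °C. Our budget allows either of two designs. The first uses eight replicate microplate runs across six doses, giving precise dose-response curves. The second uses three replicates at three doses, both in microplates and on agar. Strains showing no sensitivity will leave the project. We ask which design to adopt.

Leftover wild-type nuclei could mask a phenotype, but these strains are verified homokaryons, so I have no concern there. The real choice is between measuring one thing very precisely and measuring different things adequately, with permanent exclusions resting on the result. Replication reduces noise. It cannot expose a defect that the assay does not respond to, and narrow error bars then make the wrong exclusion more convincing.

The first design stakes everything on absorbance in liquid. Yet deleting a Neurospora aldehyde dehydrogenase can cause clear furfural sensitivity on agar with no extra lag or inhibition in a microplate. This is unexplained and its frequency is unknown, but it means that the project could discard exactly the kind of gene it seeks.

I recommend the second design, because optical density alone is not grounds for dropping a strain. Calibrate wild type in each format at 0, 15, 30 and 60 mM, then keep an untreated control, a moderate dose and a strong one, as some differences appear at only one concentration. Report germination at four and six hours, liquid lag and endpoint inhibition individually. On agar, follow radii for several days and fit extension after the initial delay. Divide each mutant's treated-to-untreated rate ratio by the wild type's; a value reproducibly below one, beyond wild-type scatter, indicates sensitivity. A strain should leave the project only if it shows none in both formats.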